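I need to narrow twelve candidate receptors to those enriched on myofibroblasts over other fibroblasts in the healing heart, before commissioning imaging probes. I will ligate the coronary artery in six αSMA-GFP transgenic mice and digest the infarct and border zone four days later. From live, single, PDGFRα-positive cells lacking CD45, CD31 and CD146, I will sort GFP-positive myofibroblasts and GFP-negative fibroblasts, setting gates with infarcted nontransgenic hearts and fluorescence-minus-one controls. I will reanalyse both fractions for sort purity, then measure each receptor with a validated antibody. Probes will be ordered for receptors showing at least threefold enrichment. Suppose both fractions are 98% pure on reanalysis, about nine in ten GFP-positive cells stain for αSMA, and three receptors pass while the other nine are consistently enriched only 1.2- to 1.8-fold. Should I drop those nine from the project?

Consistent ratios of 1.2 to 1.8 are unlikely to be noisy versions of three, and the antibodies are validated. The exclusion markers remove most leukocytes, endothelium and mural cells, while infarcted nontransgenic hearts account for autofluorescence. Digestion could clip epitopes, but both fractions share a digest, so I would mainly expect it to weaken both signals.

The 98% purity tells me that the sorter separated green cells from nongreen cells. The αSMA staining tells me that most green cells are myofibroblasts. But how many myofibroblasts are not green? Neither measurement answers that. A transgene can be silenced in some cells or lag behind the endogenous gene, and four days after infarction many fibroblasts in this tissue are activating. My negative fraction could contain plenty of myofibroblasts and still look perfectly pure.

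That would push the ratios towards one. Take a receptor that is truly threefold enriched, with ordinary fibroblasts expressing one unit. My positive fraction would average 2.8 units. If 30% of the negative fraction were myofibroblasts, it would average 1.6, giving a ratio of 1.75. I would discard a qualifying receptor, and repeating the sort would reproduce the mistake.

The three successes offer some reassurance. If missed myofibroblasts carry those receptors at the same levels as green ones, contamination much above 30% would prevent any mean ratio from reaching three. That makes the receptors near 1.2 unlikely to recover, but leaves room for those near 1.8. Even this limit weakens if the three mark a more mature subset that also turns on GFP most strongly. Their own enrichment is probably understated, so I can proceed with their probes.

I will not drop the nine yet. I will stain both fractions for endogenous αSMA alongside the receptors, and recalculate enrichment between αSMA-positive and αSMA-negative cells regardless of GFP. I expect several will still fail, but I cannot yet say that all will. Those that remain below threefold in that comparison can go.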